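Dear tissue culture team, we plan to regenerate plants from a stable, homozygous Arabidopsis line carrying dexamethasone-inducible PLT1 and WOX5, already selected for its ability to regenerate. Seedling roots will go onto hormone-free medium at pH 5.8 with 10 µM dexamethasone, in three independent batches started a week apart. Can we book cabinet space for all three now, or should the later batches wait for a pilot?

Segregation of the transgenes is the usual worry between batches, but your line is homozygous.

What made me pause was steady induction at a single dose, since forcing a process can improve its start and spoil its finish. In rolling circle DNA amplification, plentiful dye-binding sites lead early but sparse ones end brighter, probably in part because crowded dyes quench each other. Tomato with your two genes shows that pattern: inducer throughout the medium gives masses of arrested globular structures, whereas an alginate bead loaded at 10 µM on the upper leaf surface gives fewer embryos that can become plants.

That would wreck your schedule only if the treatment exceeded what your tissue can take and still mature. Arabidopsis roots do regenerate on 10 µM medium, continuously or after a pulse of five to seven days. Book all three batches, and we will pour the plates as specified.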